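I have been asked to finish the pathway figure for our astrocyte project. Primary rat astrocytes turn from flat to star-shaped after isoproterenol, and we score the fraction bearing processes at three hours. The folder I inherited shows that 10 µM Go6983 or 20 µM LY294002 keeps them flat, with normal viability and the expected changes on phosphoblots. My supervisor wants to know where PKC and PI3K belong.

Before placing either, I need to compare what else these drugs hit at these doses. Both reportedly affect L-type calcium channels, so I might be counting one effect twice. The blots show that the kinases were inhibited, but cannot tell me why the cells stayed flat. Neither can viability or more repeats.

My most useful addition is an unrelated inhibitor for each kinase. I will use a PKC pseudosubstrate and wortmannin at up to 1 µM, verifying inhibition throughout. Wortmannin decays, so I will replenish it and follow phospho-Akt. Nifedipine and diltiazem get separate wells, and I will titrate everything with and without isoproterenol. PMA and forskolin alone will test sufficiency, though PMA misses atypical PKCs.

If stars still form with phospho-Akt suppressed, the LY294002 hit was probably off-target. If independent inhibitors agree, that kinase goes in the figure. Should the channel blockers work, I will still want channel knockdown and calcium entry measurements under the original drugs, since blockers have off-targets too. Today's legend can only say that stellation is sensitive to these two compounds.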